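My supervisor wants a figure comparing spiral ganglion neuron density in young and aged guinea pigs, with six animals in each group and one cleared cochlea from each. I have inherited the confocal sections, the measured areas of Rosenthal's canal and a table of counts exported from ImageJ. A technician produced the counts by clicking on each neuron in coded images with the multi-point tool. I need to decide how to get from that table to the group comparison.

Would these ImageJ counts need scaling down? That need arises when the automated ITCN plug-in runs at threshold 0.0, as the ImageJ website's version reportedly does, and detects too many cells. Here a person picked out every neuron, so no detection threshold was involved and I can use the numbers directly. I will calculate 10,000 × count / area in µm² for each section and average within each animal. Then I will plot the twelve values and compare the ages with Welch's t test, reporting the difference and its confidence interval.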